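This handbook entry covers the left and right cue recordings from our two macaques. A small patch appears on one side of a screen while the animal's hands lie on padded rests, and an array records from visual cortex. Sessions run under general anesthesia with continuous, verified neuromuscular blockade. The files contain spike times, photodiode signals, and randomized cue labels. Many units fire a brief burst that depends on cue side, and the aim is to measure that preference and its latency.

In awake animals awaiting an instructed action, an early burst can reflect tiny cue-specific movements that pass a stillness criterion, which is why residual motion is decoded first in those tasks. These animals are anesthetized and their muscles are blocked, so they neither prepare a response nor twitch in anticipation. Use the standard sensory analysis.

1. Align spikes to the photodiode signal, because the display can lag behind the software command.

2. Subtract each trial's pre-cue firing rate, since background activity can drift with anesthetic depth.

3. Count spikes in a response window fixed in advance, so that the choice of window does not favor a difference.

4. Compare left and right trials with a permutation test, correcting for the number of units because many comparisons are being made.

5. Estimate latency as the first sustained departure from baseline. Use narrow bins, since broad symmetric smoothing makes onsets look earlier.

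6. Report the burst as a visual response selective for cue side. Give results for each animal and name the anesthetic, which can affect response size and timing.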